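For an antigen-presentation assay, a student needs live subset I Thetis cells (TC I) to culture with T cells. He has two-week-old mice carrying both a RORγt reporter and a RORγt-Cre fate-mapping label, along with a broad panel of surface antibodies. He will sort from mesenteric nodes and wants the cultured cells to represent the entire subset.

**Why would sorting on the reporter fall short?**

TC I express so little RORγt that nearly half of those in these nodes appear negative and would never reach the culture.

**Would the fate label rescue them?**

It would rescue only a minority, because most reporter-negative TC I also lack that label.

**What should he collect?**

He should sort all live, single CD45+ cells that are lineage-negative, CXCR6−, MHCII-high and NCAM1+, ignoring both RORγt labels. NCAM1 distinguishes these cells from conventional dendritic cells.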